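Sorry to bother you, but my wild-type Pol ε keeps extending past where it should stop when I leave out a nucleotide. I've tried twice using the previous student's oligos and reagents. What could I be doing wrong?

You may be doing nothing wrong. My first suspect is the inherited nucleotides, since a trace of the omitted dNTP is enough to allow read-through. Make your own mix from fresh individual stocks, with fresh buffer and water.

Next, you may be pushing the reaction too hard, because even wild-type Pol ε gets past a stop given enough enzyme, nucleotide and time. Try about 10 µM of each dNTP, with much less enzyme than DNA, and sample at 0.5, 2 and 10 minutes. A strong stall with a little read-through is normal. For comparisons with exo-minus, also try 200 µM, since low concentrations can hide the difference.

Are you leaving out dGTP? Wild-type human Pol ε can readily pass a template C, mainly by inserting A. This may not hold in every lab, so check whether a single template A, G or T stops yours better, omitting the complementary dNTP.

Also check the oligos against their original order sheets and work out the stop yourself. It should fall just before the first template base that pairs with the missing nucleotide. Reorder them if their identity is doubtful.

Finally, the enzyme could be a mislabelled exo-minus stock. With magnesium and no dNTPs, wild type should shorten a 5′-labelled primer, provided there are no protective phosphorothioate linkages.

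I'd run old and new mixes side by side, plus no-enzyme, no-dNTP and all-four-dNTP lanes. If only the old mix reads through, discard it. Extension without added dNTPs means another reagent carries nucleotides, while no shortening means it's time to try another enzyme preparation.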